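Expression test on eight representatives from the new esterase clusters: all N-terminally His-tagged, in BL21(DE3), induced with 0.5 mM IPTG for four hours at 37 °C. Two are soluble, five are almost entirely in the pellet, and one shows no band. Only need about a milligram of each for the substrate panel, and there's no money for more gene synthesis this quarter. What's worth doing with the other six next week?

I'd retry the five insoluble ones at low temperature with the constructs you have. Induction at 37 °C often drives proteins into inclusion bodies, and you only need a small soluble fraction to get a milligram.

Grow them to an OD600 of about 0.6, cool to 16 to 18 °C, add 0.1 mM IPTG and leave overnight. Use 50 mL cultures, with one of your soluble esterases as a positive control. Lyse in 50 mM Tris pH 8, 300 mM NaCl and 10% glycerol, and pass the supernatant over a little nickel resin, which reveals protein you can't see in lysate. Even 50 micrograms from that culture suggests a litre or two will do.

Assay the cleared lysates with p-nitrophenyl acetate or butyrate against an empty vector control too. Leave out PMSF, which can inactivate serine esterases.

Before starting, check all six sequences for signal peptides and membrane anchors, as cooling won't fix those. You can remove them by PCR.

For the one with no band, confirm the insert and reading frame, then run an anti-His blot on whole cells. Include it in the cold trial using a fresh transformant. If it grows poorly, suspect toxicity and add 0.5 to 1% glucose to the starter culture, or use a pLysS strain. If the gene wasn't codon optimised, try Rosetta.

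For any that stay insoluble, I'd go in this order:

- Coexpress GroEL/GroES if you can borrow a plasmid such as pGro7, since this needs no recloning. Try SHuffle cells instead for proteins likely to have disulfides.
- Subclone into an MBP or SUMO fusion vector, which costs little more than primers. You can usually screen with the fusion left on.
- Refold from washed pellets by dissolving in 8 M urea and diluting rapidly into several buffers, using activity to pick the best.

If one or two still resist but show clear lysate activity, run the panel on lysate for a qualitative profile.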